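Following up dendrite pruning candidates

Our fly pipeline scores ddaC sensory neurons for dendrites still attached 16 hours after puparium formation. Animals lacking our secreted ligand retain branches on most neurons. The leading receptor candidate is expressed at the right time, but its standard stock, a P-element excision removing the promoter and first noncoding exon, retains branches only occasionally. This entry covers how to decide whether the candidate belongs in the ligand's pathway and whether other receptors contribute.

Occasional pruning failure can result when a promoter excision permits weak transcription of an intact coding region. Most neurons then have enough receptor, which mimics redundancy.

1. Confirm the breakpoints. If the coding exons survive, treat the stock as potentially leaky, whatever its label says.
2. Blot early pupal body walls with antibodies covering the possible products. Include wild type and any confirmed null to identify specific bands. Total mRNA cannot establish protein absence.
3. Unless the stock proves null, delete the coding region and confirm that the protein disappears. Give this priority over work on other genes, because only complete loss reveals the candidate's full contribution.
4. Image the deletion, excision, ligand null and wild type together. Record the fraction of neurons affected and the dendrite length retained. Check with another marker and a rescue transgene to exclude labeling and background effects.
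5. Decide from the deletion. Matching the ligand null supports one pathway, although binding and co-receptors remain open questions. A milder defect justifies double mutants. Build them with the deletion, since enhancing a leaky allele cannot distinguish shared from parallel pathways.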